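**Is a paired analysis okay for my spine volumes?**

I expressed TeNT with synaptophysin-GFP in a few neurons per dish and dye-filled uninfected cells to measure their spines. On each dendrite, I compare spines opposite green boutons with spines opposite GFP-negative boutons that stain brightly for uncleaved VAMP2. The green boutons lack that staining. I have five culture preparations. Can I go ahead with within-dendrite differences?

**Best answer:** Yes. Same-dendrite controls go wrong when they are chosen merely for lacking GFP, because trace TeNT can cut VAMP2 without any visible reporter. You would then want green synapses from reporter-only sister dishes as your reference. But each of your control boutons has intact VAMP2, so you have already excluded those hidden silent terminals.

Take the mean volume difference on each dendrite, average by coverslip, and account for preparation when calculating the confidence interval. Keep the pairing, since it controls for both the recipient cell and the dish's activity.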